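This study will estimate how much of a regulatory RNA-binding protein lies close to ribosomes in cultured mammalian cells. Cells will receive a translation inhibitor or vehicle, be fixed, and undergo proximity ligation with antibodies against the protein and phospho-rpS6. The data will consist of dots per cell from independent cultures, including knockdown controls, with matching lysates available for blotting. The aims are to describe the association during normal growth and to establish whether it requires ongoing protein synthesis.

We will accept a pretreatment as preserving the association only if it leaves eIF2α phosphorylation at baseline and gives a retained signal near one. Retained signal is (treated − knockdown)/(vehicle − knockdown), using mean dots per cell. Inhibitor strength and irreversibility are unsuitable criteria, because arrested ribosomes can lose their regulators. Emetine and prolonged, high-dose cycloheximide can both reduce counts while raising phosphorylated eIF2α, an indicator of arrested initiation.

Our candidate will be 100 µg/ml cycloheximide for 15 minutes at 37 °C, with immediate fixation. Should it fail, we will decrease exposure or use vehicle alone. Blots will cover the target protein and the phosphorylated and total forms of eIF2α and rpS6, which also lets us detect changes in epitope supply.

Puromycin and one hour of 200 µg/ml cycloheximide will be analyzed separately as disruption arms. Markedly lower counts will support translation dependence. Sucrose gradients will check for polysome association after mild cycloheximide and release after puromycin.

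Because these expectations derive from one protein, we will assume neither an effect size nor a causal role for eIF2α.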